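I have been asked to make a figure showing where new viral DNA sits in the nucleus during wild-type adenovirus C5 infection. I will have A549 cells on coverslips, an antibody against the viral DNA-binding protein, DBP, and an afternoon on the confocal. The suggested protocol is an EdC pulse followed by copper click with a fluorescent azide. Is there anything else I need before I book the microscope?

I should check the cells first. If these were HEK293 or HER911, EdC would leave the replicating viral DNA without useful signal, and I would need vinyl-deoxyuridine (VdU) with the acridine orange–tetrazine AO-6MT. Mine are A549, in which EdC labels adenoviral replication compartments, so I have nothing extra to order. I will pulse with 2.5 µM EdC for four hours during replication, fix, permeabilize, stain for DBP and click on the azide, keeping one coverslip free of EdC for background. I am booking the confocal and using the protocol as suggested.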